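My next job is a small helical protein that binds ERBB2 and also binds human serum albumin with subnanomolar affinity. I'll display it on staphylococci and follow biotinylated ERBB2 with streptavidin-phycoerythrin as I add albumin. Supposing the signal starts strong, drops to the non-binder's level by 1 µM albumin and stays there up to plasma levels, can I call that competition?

Near-physiological albumin pushes signals up in this assay for proteins that still bind ERBB2. If I were interpreting a level or rising curve, I'd need an unrelated ERBB2 binder that ignores albumin at each concentration, since partial competition could be hidden.

But mine grips albumin tightly, and its signal would be gone long before albumin reached those levels. An upward shift, whatever causes it, can't produce that collapse. I'll read the curve in the usual way and report that albumin competes with ERBB2.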